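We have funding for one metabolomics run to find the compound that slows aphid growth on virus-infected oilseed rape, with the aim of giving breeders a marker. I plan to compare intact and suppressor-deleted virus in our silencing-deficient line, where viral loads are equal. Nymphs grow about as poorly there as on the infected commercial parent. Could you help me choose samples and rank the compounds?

First establish which samples contain the resistance you want. The silencing defect could replace feeding deterrence with toxicity while leaving growth equally poor. Your contrast could then favor compounds irrelevant to the crop.

1. Grow both lines with mock, intact and deletion treatments, verify loads, and freeze tissue.
2. Collect 12-hour electrical penetration graphs from around 15 adults per group. Assess phloem ingestion against matching mocks, in total and by halves.
3. Weigh at least 24 day-old nymphs per group across five days, then again after an interval on healthy parent plants. Judge recovery against the growth rates of transferred mocks from the same line.
4. Score reduced feeding with recovery as deterrence, and normal or greater feeding without recovery as toxicity. Treat the rest as uncertain.

Submit the intact-virus parent, whichever treatments share its mechanism, and their mocks. Prioritize shared changes, even if your best match is the deletion virus. Such switching has only narrow support, from Arabidopsis, so assume neither outcome. Before recommending a marker, check that resistance disappears in plants unable to synthesize the compound.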